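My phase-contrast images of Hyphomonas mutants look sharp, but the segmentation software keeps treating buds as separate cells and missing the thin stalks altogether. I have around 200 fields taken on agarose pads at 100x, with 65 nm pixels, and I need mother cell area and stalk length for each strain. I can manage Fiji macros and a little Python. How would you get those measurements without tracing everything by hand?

I'd detect bodies and stalks separately in one Fiji macro, since stalks are too faint for a cell threshold.

Keep your existing body masks, because separate buds help you measure the mother alone. Flatten the background of the original images, invert them, and run Tubeness with a sigma around 2 pixels (0.13 µm). Threshold, subtract the bodies, skeletonize, and measure lengths with Analyze Skeleton.

In Python, match stalk endpoints to bodies within about 3 pixels. Where a stalk joins two bodies, call the larger one the mother. Exclude crossings and cells touching the image edge.

Check about 30 cells per strain against hand tracings, then batch with fixed settings. If stalks still fragment, try BacStalk, which was designed for stalked and budding bacteria and needs no coding.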